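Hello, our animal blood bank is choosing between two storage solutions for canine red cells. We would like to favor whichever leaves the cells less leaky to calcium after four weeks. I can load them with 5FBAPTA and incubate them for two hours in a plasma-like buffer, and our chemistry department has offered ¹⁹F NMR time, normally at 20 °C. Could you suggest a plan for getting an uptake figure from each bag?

Ask for 37 °C, measure washed lysates, and include the broad signal near 7.3 ppm in your calcium total. In human erythrocytes, this signal is attributed to a complex of protein, chelator and calcium. It vanishes at 20 °C, taking roughly a third of the chelated calcium out of view, so a leaky bag could look acceptable.

1. Treat the cells with carbon monoxide, then load 4 mmol of ester per liter of cells for 100 minutes at 37 °C.
2. Sample before and after your incubation. Wash with calcium-free saline, then freeze and thaw.
3. From relaxed warm spectra, obtain the areas at 0 ppm (F), 5.8 ppm (B) and about 7.3 ppm (P), checking the baseline by hand.
4. Find total chelator, C, by adding a known quantity of its potassium salt.
5. Compute C × (B + P)/(F + B + P), and halve the increase to get hourly net uptake.

The human evidence is sparse and may not transfer to dogs. Verify that an ionophore enlarges P and that the three areas account for the chelator loaded.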